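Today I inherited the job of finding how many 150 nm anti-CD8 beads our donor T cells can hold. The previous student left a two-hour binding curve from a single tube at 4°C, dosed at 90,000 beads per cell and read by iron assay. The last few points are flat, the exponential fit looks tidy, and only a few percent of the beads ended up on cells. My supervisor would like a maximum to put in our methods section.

I cannot call that plateau the maximum yet, since it might be only half. All those leftover beads reassure me less than they seem to warrant, because the ones that bind well may already be used up. I will run parallel tubes through one to five cold, 30-minute incubations, pelleting the cells and replacing the supernatant with fresh beads between rounds. Then I will wash, measure, and report the load where gains cease, allowing for antigen-negative background. The explanation is tentative, so if fresh beads add nothing, I will keep the student's value.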